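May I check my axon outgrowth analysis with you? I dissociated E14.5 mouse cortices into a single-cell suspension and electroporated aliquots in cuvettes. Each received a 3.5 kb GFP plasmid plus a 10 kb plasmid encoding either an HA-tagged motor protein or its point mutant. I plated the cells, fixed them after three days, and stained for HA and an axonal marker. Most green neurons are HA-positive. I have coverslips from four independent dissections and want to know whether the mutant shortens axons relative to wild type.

Your cells were already in suspension when they were pulsed, so the DNA had no tissue to cross. You can use the standard comparison of co-transfected neurons.

A 3.5 kb and 10 kb pairing would deserve attention in the intact embryonic cortex. There, cells are arranged by age outward from the ventricle, and the wall seems to act as a sieve. The large plasmid ends up mainly in later-born, superficial neurons, while the small one also reaches earlier-born cells that settle deeper. Matching length and supercoiling guards against that separation. In a cuvette, cells of every age are bathed in the same mixture, so that cause is absent and your plasmids can stay as they are.

1. Blind the coverslip identities and image fields on a fixed sampling grid, using the same settings for both constructs.
2. Set the HA threshold from untransfected neurons on the same coverslips. Include cells positive for both GFP and HA, as you would in any co-transfection.
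3. Apply the same exclusions to both groups, removing cells with fragmented nuclei or axons that cannot be followed. Tile adjacent fields so that long axons are not lost at image edges.
4. Identify each axon by its marker and trace it in the GFP channel from soma to tip. A few dozen neurons per condition in each dissection is a reasonable target.
5. Check that HA intensity and cell density are comparable between constructs, because both expression level and crowding can affect outgrowth.
6. Average the lengths for each construct within each dissection, and run a paired t-test on the four pairs of means. Plot the pairs and report the difference with its confidence interval.

Consistently shorter axons in the mutant cultures can be read as an effect of the mutation relative to the wild-type protein.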